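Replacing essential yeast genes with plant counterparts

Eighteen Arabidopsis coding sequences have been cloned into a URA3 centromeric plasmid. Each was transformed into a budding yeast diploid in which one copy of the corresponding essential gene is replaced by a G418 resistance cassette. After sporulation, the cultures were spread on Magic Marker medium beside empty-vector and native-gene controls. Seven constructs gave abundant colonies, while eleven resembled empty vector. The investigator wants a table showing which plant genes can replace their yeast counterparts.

The usual approach is to reject whatever resembles empty vector, but haploid-selection plating can miss about a third of real complementation. Background colonies may obscure weak rescue, although the cause is uncertain and even yeast's own genes can be missed. A working native control shows only that strong rescue is detectable. All eleven negatives therefore need tetrad dissection before they are called.

1. Accept a clear excess of colonies on the original plates once failure on 5-FOA confirms plasmid dependence.
2. Dissect every negative or ambiguous construct alongside both controls. Use nonselective medium so that all four spores can be scored, and allow about a week for small colonies.
3. Count survivors, however small. Empty vector should give at most two per tetrad, whereas rescue gives some tetrads with three or four. Three is meaningful because the plasmid does not reach every spore.
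4. Replica-plate onto G418, 5-FOA, and medium lacking uracil. A rescued spore resists G418, grows without uracil, and fails on 5-FOA.
5. Start with twenty tetrads and continue until about fifteen wild-type spores carry the plasmid. Roughly as many deletion spores will have received it.
6. Call "complements" when rescued spores recur, adding "partial" if their colonies are consistently smaller than those rescued by the native gene. Call "does not complement" only when adequate dissection yields none and the native control rescues. Leave the gene unresolved if that control fails in tetrads or empty-vector deletion spores survive.

Report plating and dissection in separate columns. Even a tetrad negative may reflect expression, localization, or codon usage rather than different function.

The miss rate rests on limited evidence, and results from other laboratories are mixed, so compare your two columns to see whether it holds for you. The false-positive rate is also poorly known, and dissecting a few positives provides a first check.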